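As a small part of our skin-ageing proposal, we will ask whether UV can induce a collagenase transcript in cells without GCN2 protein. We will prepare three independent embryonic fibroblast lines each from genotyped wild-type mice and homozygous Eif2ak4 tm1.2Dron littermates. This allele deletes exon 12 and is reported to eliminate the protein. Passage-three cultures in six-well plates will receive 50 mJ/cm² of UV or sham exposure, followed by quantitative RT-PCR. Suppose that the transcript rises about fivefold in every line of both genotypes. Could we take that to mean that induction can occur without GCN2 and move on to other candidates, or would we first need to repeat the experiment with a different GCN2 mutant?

Start with the size of the effect. A fivefold rise is about 2.3 PCR cycles, whereas replicate wells usually agree within a few tenths of a cycle. UV can lower a reference transcript, but that transcript would have to fall by 80% to create the whole result, which would be conspicuous in the ordinary readings. Three independent lines per genotype also make one odd culture an unlikely explanation.

Next, ask whether any GCN2 could remain to do the work. Protein inherited from the egg would have been diluted enormously during embryonic growth and three passages. A few cells from a heterozygous mother might enter a culture, but if they made up 1% and had a similar baseline, they would need about a 400-fold induction to lift the whole well fivefold. That would also have to happen in every mutant line.

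Deleting one exon sometimes leaves a shortened protein, so the allele deserves a thought. Here, though, the deletion removes an essential part of the kinase region, and the protein is reported to be lost. Any trace of a remnant would be a poor candidate for sustaining a full response. A second mutant would cost months to test much the same condition.

Finally, consider how modest your claim is. The cells may have adapted by using another pathway, and GCN2 might matter at another dose or in aged skin. Neither possibility contradicts induction occurring without it, and UV has familiar routes to collagenase through MAP kinases and AP-1.

Yes, you could conclude with good confidence that UV can induce this transcript without GCN2 in these fibroblasts under your conditions. Move on to the other candidates without testing a second mutant.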